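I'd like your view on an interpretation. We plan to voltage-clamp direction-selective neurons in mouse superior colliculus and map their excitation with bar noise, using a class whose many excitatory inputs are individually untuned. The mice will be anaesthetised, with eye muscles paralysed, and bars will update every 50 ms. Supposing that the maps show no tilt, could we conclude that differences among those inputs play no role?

The usual concern would be eye movements smearing the map, but paralysis largely deals with that.

I would be more concerned that you are judging many contributors by their combined output. Whatever sets one apart gets diluted by the rest. In blood vessel cells, for instance, the protein DLC1 can shut down activation of its target at the bottom membrane yet seem inert in a whole-cell assay, which includes active target from everywhere else.

Your electrode likewise collects all the overlapping inputs that a bar excites, and clamping does not separate them. An upright map would argue against a timing gradient, but your broader conclusion could be a false negative.

In feedforward models, inputs with identical kinetics achieve nearly as much selectivity through receptive field size, orientation or surround, with nothing distinctive in the postsynaptic map. I can only suspect this in colliculus. To find out, make mapping single inputs your principal experiment. Image glutamate in regions small enough to avoid merging terminals, and use several bar orientations. Measure each input's width, elongation, surround and time course, and relate them to position along the preferred axis. If these explain the tuning, the summed fits should predict fresh motion responses at several speeds.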